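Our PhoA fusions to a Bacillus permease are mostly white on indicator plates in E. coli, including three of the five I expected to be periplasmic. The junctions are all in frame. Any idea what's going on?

I'd first suspect that those three fusions are poorly expressed or degraded, which is common with Bacillus membrane proteins in E. coli. Assuming the other two are blue, your strain and plates are working.

The next possibility is junction placement. PhoA fused too early in a loop can leave the preceding helix unable to export it, and some helices need downstream partners to insert. Finally, the prediction may be wrong, since one missed helix flips every assignment after it.

An anti-PhoA blot of whole cells is the quickest discriminator. Run it alongside a liquid pNPP assay, with 1 mM iodoacetamide in the wash and lysis buffers to stop cytoplasmic PhoA from folding after harvest. Abundant but inactive fusion suggests a cytoplasmic junction. A missing band is ambiguous, because cytoplasmic PhoA is itself often degraded.

For weak expression, try fresh transformants at 25 to 30 °C with modest induction, and make sure the ribosome binding site and start codon suit E. coli. For badly placed junctions, move them to the C-terminal end of each loop. If the whites are consecutive, recheck the model against TOPCONS and AlphaFold.

I wouldn't call any site cytoplasmic on white colonies alone. Make matching GFP or LacZ fusions, which are active in the cytoplasm. Where both reporters fail, fall back on cysteine accessibility in the full-length protein.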